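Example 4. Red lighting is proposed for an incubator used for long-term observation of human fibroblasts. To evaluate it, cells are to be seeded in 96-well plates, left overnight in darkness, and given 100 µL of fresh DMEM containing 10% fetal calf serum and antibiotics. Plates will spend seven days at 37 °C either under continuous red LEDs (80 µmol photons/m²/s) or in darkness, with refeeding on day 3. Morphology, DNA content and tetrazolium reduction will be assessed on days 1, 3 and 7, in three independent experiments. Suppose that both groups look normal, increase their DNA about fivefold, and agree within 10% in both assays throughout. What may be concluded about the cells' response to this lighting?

Let's start with what the light can hit, which includes the medium as well as the cells. Illuminated DMEM can generate peroxide and other toxic products, so we might worry about confusing spoiled medium with a direct response. But the main sensitiser is riboflavin, which absorbs ultraviolet and blue light and essentially nothing at the roughly 630 to 660 nm of typical red LEDs. Phenol red absorbs very little there too. Besides, spoiled medium would impair growth, and we have no deficit to explain. It would have to be cancelled by an equal stimulation in both assays at every time point, which is far-fetched.

Could we be missing an effect because both groups reach confluence? A plateau could let slower cultures catch up by day 7, but we would then expect a gap on day 3, and there is none. The fivefold rise in DNA represents a little over two doublings, enough to reveal substantial inhibition. Tetrazolium reduction agrees as well, so reducing activity per cell also looks similar.

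We can therefore conclude that seven days of continuous red light at 80 µmol photons/m²/s had no detectable effect on the morphology, proliferation or tetrazolium reduction of these fibroblasts, to within about 10% for the quantitative measures. That supports using this lighting for observation under the tested conditions.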